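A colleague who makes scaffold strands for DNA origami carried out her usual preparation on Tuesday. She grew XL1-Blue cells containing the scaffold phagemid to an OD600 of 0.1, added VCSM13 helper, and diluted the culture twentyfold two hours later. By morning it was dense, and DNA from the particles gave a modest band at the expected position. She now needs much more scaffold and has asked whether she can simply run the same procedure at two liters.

Test infection density and dilution in small cultures before committing two liters. In DH12S with M13KO7, output depends on how many cells the helper initially infects. Infection near OD600 0.6 gives several times the ssDNA obtained at 0.05–0.1, surplus helper contributes nothing, and later dilution can eliminate the product. A dense morning culture therefore offers little reassurance.

Her strain and helper may behave differently. Experience across labs is mixed, and phage display strains are routinely diluted successfully.

She should infect at OD600 0.1 and 0.6 with three phage per cell, calculating pfu as 3 × OD600 × 8 × 10⁸ × mL. After two hours, she should dilute part of each culture twentyfold, then grow equal volumes of all four overnight with kanamycin. Particles from 1 mL of each are digested for an hour at 42 °C in 50 µL of TE containing 0.1% SDS and 100 µg of proteinase K, then compared on 0.7% agarose.

If dense, undiluted infection gives the strongest band, she should use ten 2 L baffled flasks, infecting 200 mL in each.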